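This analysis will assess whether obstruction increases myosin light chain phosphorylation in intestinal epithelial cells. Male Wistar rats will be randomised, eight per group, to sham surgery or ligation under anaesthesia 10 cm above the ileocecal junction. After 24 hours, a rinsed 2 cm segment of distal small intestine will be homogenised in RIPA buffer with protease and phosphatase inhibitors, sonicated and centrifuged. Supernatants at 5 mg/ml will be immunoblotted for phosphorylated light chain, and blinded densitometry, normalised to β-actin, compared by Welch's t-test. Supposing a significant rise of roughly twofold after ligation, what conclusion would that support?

Blotting a lysate for phosphorylated light chain works cleanly in epithelial monolayers because all the myosin comes from the cell type of interest. Your segment lacks that property. Rinsing removes luminal contents but leaves the circular and longitudinal muscle, the muscularis mucosae and the vessels. Smooth muscle is far richer in myosin than epithelium is, and its regulatory light chain runs at the same 20 kDa and carries the conserved Ser19 site that the usual antibodies recognise.

For this to be harmless, muscle would have to contribute little signal or be unaffected by ligation. Neither is plausible. It could well supply most of the band, and obstruction directly alters its stretch and contractile activity. As a rough illustration, if muscle supplied 80% of the baseline signal, a 2.25-fold rise there would double the total with no epithelial change, whereas an epithelial doubling alone would raise it by only 20%.

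Normalising to β-actin cannot separate these sources, since all the layers contain it. It also leaves phosphorylation confounded with light chain abundance. A twofold change in expression within 24 hours is less likely than a change in phosphorylation, but loss of injured mucosa could increase the muscle share of the lysate and inflate the ratio.

A twofold rise would therefore support the conclusion that obstruction increases phosphorylated light chain relative to β-actin in the whole intestinal wall. It would not establish an epithelial increase, although one may occur. To test that, rapidly isolate epithelium in the cold with phosphatase inhibitors, from a fixed position proximal to the ligature and the matching sham site. Blot for phosphorylated and total light chain, checking purity with villin and desmin. Immunostain promptly fixed adjacent tissue as well, to see whether the signal rises in the enterocytes' perijunctional ring.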